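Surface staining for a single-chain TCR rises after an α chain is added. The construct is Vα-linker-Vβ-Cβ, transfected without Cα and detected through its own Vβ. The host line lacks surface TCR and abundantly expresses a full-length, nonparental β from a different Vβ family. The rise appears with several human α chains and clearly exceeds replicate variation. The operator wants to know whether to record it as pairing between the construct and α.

Such staining arises when an α chain joins the construct and carries it to the surface. It overstates mispairing when α has no alternative partner, since almost any lone α will then do this. Here the host already supplies a full-length β, so the signal has survived competition for α, and that β does not confound the stain. Take the result at face value. Subtract the construct-only background and record the increase as mispairing. Then continue with the usual checks of binding in the presence of Cα.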